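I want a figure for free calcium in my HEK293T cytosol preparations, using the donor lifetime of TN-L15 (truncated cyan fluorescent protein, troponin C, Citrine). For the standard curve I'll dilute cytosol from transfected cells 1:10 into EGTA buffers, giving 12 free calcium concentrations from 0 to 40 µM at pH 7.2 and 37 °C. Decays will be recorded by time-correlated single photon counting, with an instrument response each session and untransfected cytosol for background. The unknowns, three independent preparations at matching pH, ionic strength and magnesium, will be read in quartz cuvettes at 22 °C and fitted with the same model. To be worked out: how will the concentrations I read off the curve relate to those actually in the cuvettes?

Let's write down what the curve assumes: the donor decays by its own radiative and non-radiative routes plus energy transfer to Citrine, and only the transfer changes. More calcium gives more transfer and a shorter lifetime.

But we calibrate at 37 °C and measure at 22 °C. The cyan protein's chromophore is fairly mobile and loses much of its energy through thermally activated motion. Cooling suppresses that route and lengthens the lifetime, even at constant calcium. Neither the instrument response nor the background subtraction corrects this.

Is it large enough to matter? As a rough estimate, a change of one to two percent per degree, over fifteen degrees, adds several tenths of a nanosecond. The sensor's entire calcium response is also only several tenths of a nanosecond. Near the midpoint, even a tenth of that span would shift our concentration by roughly a third, so this is a major error.

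We should also ask whether troponin C's affinity changes on cooling. It probably does, but a modest affinity shift only slides the curve sideways, while the donor effect moves both endpoints. It is unlikely to rescue us.

So we expect the readings to underestimate the calcium in the cuvettes, probably severely. Low-calcium samples may have lifetimes longer than the zero-calcium standard and fall off the curve altogether. We should equilibrate and read the unknowns at 37 °C, or repeat the calibration at 22 °C, setting the pH and recalculating the EGTA buffers' free calcium for that temperature.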